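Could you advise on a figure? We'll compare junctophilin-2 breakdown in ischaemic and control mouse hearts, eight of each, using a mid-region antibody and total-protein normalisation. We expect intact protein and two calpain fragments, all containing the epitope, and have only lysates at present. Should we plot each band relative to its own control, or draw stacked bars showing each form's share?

Stacked bars ask the reader to compare different molecules by their brightness. That works only when a unit of signal represents the same number of each. When a molecule is compared with itself, the conversion drops out.

For junctophilin-2, a mid-region antibody can underreport the shorter forms, although no one has established why or by how much. Your bars could therefore suggest that most of the protein survives when much of it is cut. Normalising the lanes wouldn't help.

Plot each band against its own control, and don't read a faint fragment as a scarce one. A shared epitope is no promise of equal detection. If you want shares later, obtain purified protein, digest it with calpain, and run identified fragments for both Coomassie and blotting. Estimate moles as stain intensity over calculated mass, then correct each lysate band by that form's blot signal per mole.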